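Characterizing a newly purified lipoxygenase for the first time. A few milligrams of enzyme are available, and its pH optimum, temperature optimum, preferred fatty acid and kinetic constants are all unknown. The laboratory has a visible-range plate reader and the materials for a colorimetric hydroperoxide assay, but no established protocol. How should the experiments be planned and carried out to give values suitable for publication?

Establish a linear assay calibrated for each condition first, then measure pH, temperature, substrate preference and kinetics in that order.

1. Freeze the enzyme in single-use aliquots at −80 °C. Prepare fatty acids fresh, with constant Tween 20 (about 0.01%).

2. Assuming a ferrous xylenol orange assay, mix 20 µL of sample with 180 µL of fresh reagent and read at 560 nm after 30 minutes. Run standards and no-enzyme blanks in every buffer at every pH, and convert each reading with its matching slope. Both buffer and pH can alter the colour yield, even with excess acid, so a shared curve can create a false optimum.

3. Starting with 100 µM linoleic acid at 25 °C, test enzyme dilutions over five minutes. Use rates from at least four time points, below about 10% conversion.

4. Scan pH 4 to 10 in overlapping 25 to 50 mM buffers, avoiding citrate and phosphate, which bind iron.

5. Scan 10 to 60 °C, setting pH at each temperature. Measure stability separately by preincubation.

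6. Compare linoleic, α-linolenic and arachidonic acids at eight concentrations, initially 5 to 250 µM. Their hydroperoxides can give different colour yields, so calibrate with each, or measure each against cumene hydroperoxide once and multiply cumene equivalents by (cumene slope / product slope). Fit by nonlinear regression, watch for substrate inhibition and rank by kcat/Km.

Report means and errors from three independent experiments, ideally with separate preparations. Confirm the key rates on a borrowed oxygen electrode or UV spectrophotometer at 234 nm. The latter is also better if Km is too low for the colour assay.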